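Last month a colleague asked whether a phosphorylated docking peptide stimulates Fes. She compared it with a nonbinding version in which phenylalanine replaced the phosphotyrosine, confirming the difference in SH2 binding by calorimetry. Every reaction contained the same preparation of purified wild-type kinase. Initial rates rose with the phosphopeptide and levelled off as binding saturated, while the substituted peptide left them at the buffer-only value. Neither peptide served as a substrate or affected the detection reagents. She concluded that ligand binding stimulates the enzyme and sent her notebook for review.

Rate curves like these arise as added ligand fills a binding site and moves more of the enzyme into a more active state. The nonbinding peptide controls for simply adding peptide.

Binding experiments on Fes can be ambiguous when binding is removed by mutating the SH2 arginine. That substitution may also perturb the domain's kinase-activating surface without unfolding it. Such a mutant calls for a ligand-free ¹H-¹⁵N HSQC comparison with wild type, with the differences mapped onto the interdomain contact.

Here, however, the substitution is in the peptide. Every tube holds the same unaltered enzyme, so mutational damage to its interface cannot explain the difference, and that NMR comparison is unnecessary.

Her reading is sound. She should finish in the ordinary way by subtracting the no-enzyme blank, dividing each rate by the buffer-only rate and fitting a saturation curve against peptide concentration. She can then report maximal stimulation and the half-maximal concentration, with uncertainties from replicates, and state that ligand binding stimulates purified Fes under these conditions.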